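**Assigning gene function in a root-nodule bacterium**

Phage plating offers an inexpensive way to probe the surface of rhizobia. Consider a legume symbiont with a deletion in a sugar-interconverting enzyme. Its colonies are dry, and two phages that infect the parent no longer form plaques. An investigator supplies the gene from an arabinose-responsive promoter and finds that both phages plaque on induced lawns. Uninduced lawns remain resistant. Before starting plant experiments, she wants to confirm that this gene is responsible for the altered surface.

A lawn grown with a sugar inducer differs from an uninduced lawn in two respects: the cloned gene is expressed, and the cells have another sugar available. In a mutant of sugar metabolism, either change may restore phage infection. The parent is sensitive regardless and cannot distinguish them.

Indirect arguments do not resolve the matter. A sugar may suppress a defect although metabolic charts show no bypass. It may also restore plaques without measurably restoring polysaccharide, perhaps because phages need little receptor. The mutant must therefore meet the inducer in the absence of the gene.

Grow the parent, the mutant with empty vector and the mutant with the cloned gene, each with and without arabinose. Apply serial dilutions of both phages to all six lawns, since one phage does not predict another. For each, calculate:

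Efficiency of plating = titer on test strain ÷ titer on parent on the same medium.

Begin interpretation with the empty-vector mutant on arabinose. If it is resistant and the complemented strain is sensitive, the gene is responsible. If it is partly sensitive, only the additional sensitivity counts as complementation. If both are equally sensitive, the experiment must be repeated with the native promoter or a non-sugar inducer.

Next, check the uninduced lawns. Any rescue there that is absent with empty vector also supports complementation, as promoters are seldom completely off. Finally, plate the plasmid-free mutant with galactose and other sugars, including any glucose used for repression. Rescue by a sugar shows that the deletion's effect depends on the medium.

Evidence for inducer rescue is limited to qualitative work in a different bacterium, so its occurrence in rhizobia must be tested in this way. Inability to catabolize the inducer might reduce the risk, but that is unproven. Pending the control, the investigator should report restored susceptibility with plasmid and arabinose, and state that arabinose alone might explain it.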